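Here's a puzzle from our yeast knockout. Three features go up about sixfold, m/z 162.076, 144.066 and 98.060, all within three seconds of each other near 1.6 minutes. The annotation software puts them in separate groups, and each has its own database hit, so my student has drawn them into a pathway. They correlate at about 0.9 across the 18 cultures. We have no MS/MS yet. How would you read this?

I'd read this as one compound and two in-source fragments. The step from 162.076 to 144.066 is loss of water, and the further 46.006 to 98.060 is water plus carbon monoxide, typical of an amino acid. Separate database hits are expected, since fragments often share formulas with real metabolites.

My best bet is 2-aminoadipate, whose [M+H]+ is 162.076 and which gives both fragments. It is an intermediate in yeast lysine biosynthesis, so see whether your knockout touches that pathway. O-acetylhomoserine has the same mass and also occurs in yeast, but should give a prominent 102.055 from loss of acetic acid.

The alternative is that related metabolites really do co-elute, which is possible if 1.6 minutes is near your void volume. The correlation can't decide this, because anything rising sixfold in the knockout will correlate across the two genotypes. I'd check in this order:

- Overlay the three raw ion chromatograms. Fragments should closely follow the parent's apex and shape, with nearly constant ratios in both strains. Noisy early peaks can explain the small offsets, but a reproducible offset suggests a second compound. Strict peak-shape grouping can split ions from one compound, so if you use CAMERA, see whether they group with groupCorr() skipped or its cutoff lowered. Look for a heavier co-eluting parent too.
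- Reinject one knockout extract at a lower cone or fragmentor voltage. The two smaller ions should fall relative to 162.076.
- Collect MS/MS on 162.076 at about 10 and 20 eV, and see whether it produces both.
- Run a 2-aminoadipate standard, alone and spiked into the extract. Matching retention, MS/MS and in-source ratios would account for all three features and is the most useful single experiment.

If the result is ambiguous, move to HILIC, where these polar compounds are retained and isomers have a chance to separate. True fragments will follow their parent.

For now, have your student collapse the three into one putative metabolite, quantified on 162.076. The sixfold increase still stands, and it may be a good clue to what the gene does.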